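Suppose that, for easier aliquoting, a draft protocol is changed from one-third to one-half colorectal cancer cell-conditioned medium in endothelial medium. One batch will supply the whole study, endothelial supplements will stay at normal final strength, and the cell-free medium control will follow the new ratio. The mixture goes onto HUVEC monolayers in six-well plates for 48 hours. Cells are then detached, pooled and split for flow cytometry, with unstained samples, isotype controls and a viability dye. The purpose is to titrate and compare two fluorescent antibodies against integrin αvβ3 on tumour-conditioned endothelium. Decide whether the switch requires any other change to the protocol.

Going from one-third to one-half conditioned medium increases tumour-derived factors by half and reduces fresh medium by a quarter. Supplements remain at normal strength, so the main costs are somewhat fewer nutrients and more metabolic waste over 48 hours.

Suppose one antibody then gives a cleaner titration and better separation than the other. Could the new ratio manufacture that advantage? It could alter integrin abundance, but both antibodies receive cells from the same pool, so they encounter the same expression level and detachment history. A single batch of conditioned medium excludes variation between collections. Stressed cells might fluoresce more or bind antibody nonspecifically, but the unstained samples, isotypes and viability dye already address those effects. An epitope might respond to conditioning, although performance on conditioned cells is precisely what is being compared.

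Now suppose the antibodies look identical, or both stain weakly. Could the stronger mixture have removed the target? That seems unlikely, since cultured HUVECs normally express αvβ3 readily and angiogenic factors tend to sustain it. Soluble material that might compete for antibody is largely removed with the medium during harvesting. Serious starvation is also unlikely with half the medium fresh and full supplementation, and substantial toxicity would be evident in the cell recovery and viability staining.

Does the control still mean the same thing? It follows the new ratio, so dilution of the endothelial base medium stays matched. It cannot separate secreted factors from nutrient consumption, but that was equally true at one-third, and an antibody comparison does not depend on separating them.

Nor is there an earlier working concentration to protect. The protocol is still a draft, and the titration will be performed on cells grown under the new conditions, so any shift in antigen density is absorbed into the measurement itself.

The switch requires no other change. Use one-half conditioned medium and run the protocol as drafted.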